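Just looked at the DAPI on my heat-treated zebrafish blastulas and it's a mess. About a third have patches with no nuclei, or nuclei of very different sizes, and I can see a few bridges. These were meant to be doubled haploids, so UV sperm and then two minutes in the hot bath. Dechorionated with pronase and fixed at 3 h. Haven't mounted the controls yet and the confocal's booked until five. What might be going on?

My best bet is that the heat shock has disrupted the early divisions. Heat disturbs centrosomes and spindles, so some cells cleave without receiving chromosomes while others get too many. That would explain both empty patches and uneven nuclei. Some of this is expected in heat-shocked batches, and the other two thirds may be usable, though even evenly cleaving embryos often fail by the next day.

The next candidate is incomplete sperm inactivation, since damaged paternal chromatin can persist and form bridges and micronuclei. Poor or overripe eggs come third. Pronase and handling can tear cells away, and poor staining can hide nuclei, but neither readily explains bridges.

Mount the controls now and look on any widefield fluorescence scope, scoring about 30 per group blind. If unshocked UV-sperm embryos are clean, blame the heat. If they have bridges too but normally fertilized embryos don't, blame the irradiation. If everything is affected, suspect the eggs or preparation. Haploid nuclei should be fairly uniform at the same point in the cycle.

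At five, take z-stacks with transmitted light or phalloidin to see whether the empty patches are intact cells. Divisions are losing synchrony around 3 h, so compare interphase nuclei and don't mistake condensed mitotic chromosomes for tiny nuclei.

If it's the heat, split a clutch among starts every two minutes from 14 to 24 minutes after adding water, with two minutes at 42 °C and 28 °C before and after. Tolerance tends to peak around 18, between pronuclear fusion and the first mitosis, but that window can shift and wider steps can miss it. Keep embryos that stall for exactly one cycle and then cleave evenly, discard any with acellular patches, and shorten the shock if damage stays high. If it's the UV, irradiate a thin, uncovered layer on ice and titrate the dose using golden mothers and wild-type sperm. For poor eggs, use fresh, translucent clutches and fertilize immediately.

If you have live siblings, score them tomorrow to see what yield you really have. Early pressure is the fallback if you can accept incomplete homozygosity.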